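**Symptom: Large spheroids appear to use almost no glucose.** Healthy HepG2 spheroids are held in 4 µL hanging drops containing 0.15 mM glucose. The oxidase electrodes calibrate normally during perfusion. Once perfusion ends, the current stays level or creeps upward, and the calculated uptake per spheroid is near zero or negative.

**Likely cause.** The electrode detects enzyme-generated peroxide, which is no longer being rinsed away. A few micromolar can rival the glucose signal at this concentration, although severity varies between setups.

**Test.** Add a hydrogel-coated electrode lacking enzyme, and run spheroid-free drops under identical conditions. Retain direct calibration if that electrode contributes little and those drops read correctly after evaporation is considered.

**Remedy for substantial peroxide.**

1. Extend recordings to several hours, tracking volume V and calibrating at both ends.
2. Determine the clearance constant kP from a peroxide-only solution at stopped flow.
3. Scale background-subtracted current by V/V0 and fit a·exp(−kP·t) + c·exp(−kt). The constant k describes glucose depletion.
4. Obtain the tissue's share as kS ≈ k − S/(F·V0), where S is the calibration slope and F is Faraday's constant. This assumes a thin coating.
5. Multiply kS by the remaining glucose, C0·V0·exp(−kt), to get uptake.

**Caution.** These equations require a well-mixed drop, linear response, and first-order uptake. Evidence for their accuracy is limited, so verify rates by sampling drops for a separate glucose assay.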